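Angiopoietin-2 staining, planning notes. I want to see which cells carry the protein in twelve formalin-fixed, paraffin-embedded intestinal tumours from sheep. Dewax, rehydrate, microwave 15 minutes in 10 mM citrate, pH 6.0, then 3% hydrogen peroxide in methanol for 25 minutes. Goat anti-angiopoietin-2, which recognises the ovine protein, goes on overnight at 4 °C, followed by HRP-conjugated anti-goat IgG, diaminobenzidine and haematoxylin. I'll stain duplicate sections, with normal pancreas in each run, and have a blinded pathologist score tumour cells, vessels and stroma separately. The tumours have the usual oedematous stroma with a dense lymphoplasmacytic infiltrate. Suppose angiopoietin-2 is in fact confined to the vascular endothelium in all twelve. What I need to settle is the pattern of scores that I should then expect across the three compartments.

I'll picture what each reagent meets as it settles on the section. The peroxide reaches red cells and granulocytes first. Twenty-five minutes at 3% in methanol should quench nearly all their peroxidase, and any remainder would be focal and recognisable, so that hardly worries me.

Overnight, the goat primary finds angiopoietin-2 in the endothelium. Then the anti-goat IgG arrives in tissue full of sheep IgG, fixed inside plasma cells and throughout the plasma-derived oedema fluid. Sheep and goat IgG are so similar that ordinary anti-goat antibodies bind both strongly. Fixation will have destroyed some epitopes, but citrate retrieval should leave plenty available. With this infiltrate, the unwanted signal could easily match or exceed the real one, and ordinary serum blocking won't prevent it.

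Normal pancreas has few plasma cells and little oedema, so it could look reassuring. Duplicate sections and a blinded pathologist would simply reproduce the artefact.

I therefore expect positive vessels and substantial false stromal scores in most or all twelve tumours, with strongly brown plasma cells and diffuse interstitial staining. Tumour cells should be mostly negative, apart from damaged cells that have taken up IgG, and luminal plasma may inflate the vessel scores. Before scoring, I would run tumour sections without the primary, where the stromal staining should persist. I would then switch to a validated rabbit primary with a secondary adsorbed against sheep IgG, or label the goat primary directly.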